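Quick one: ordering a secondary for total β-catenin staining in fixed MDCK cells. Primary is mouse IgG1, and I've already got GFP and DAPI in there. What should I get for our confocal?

Get a cross-adsorbed goat anti-mouse IgG1 conjugated to Alexa Fluor 647. It is well separated from GFP and DAPI, background is low in the far red, and it works with the 633 or 640 nm laser on most confocals. A highly cross-adsorbed anti-mouse IgG (H+L) is equally good if you won't be adding a second mouse primary.

Choose Alexa Fluor 568 instead if you lack a far-red laser or want to see the staining through the eyepieces. It suits a 561 nm line.

For the first run, I'd do the following:

1. Fix in 4% paraformaldehyde for 10 to 15 minutes, then permeabilize in 0.2% Triton X-100 for 10 minutes. Avoid methanol, which can destroy GFP fluorescence.
2. Block in 5% normal goat serum for 30 to 60 minutes, then apply your primary as usual.
3. Use the secondary at 1:500, about 4 µg/mL from a 2 mg/mL stock, for an hour at room temperature in the dark. Wash three times in PBS.
4. Mount in an antifade such as ProLong Diamond, since original Vectashield can dim Alexa Fluor 647.
5. Scan sequentially to keep DAPI out of the GFP channel, and include a coverslip without primary to judge background.

Expect a crisp honeycomb at the cell junctions, with little nuclear signal in unstimulated cells. Take a short z-stack, because a single plane can miss much of the lateral staining in polarized MDCK.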